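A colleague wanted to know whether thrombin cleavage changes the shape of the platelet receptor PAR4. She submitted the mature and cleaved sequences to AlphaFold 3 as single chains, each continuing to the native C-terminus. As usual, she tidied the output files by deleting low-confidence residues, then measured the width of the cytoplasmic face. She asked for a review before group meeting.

The trimming came too late. AlphaFold 3 can lodge the disordered C-terminal tail in the G protein cavity, where even a low-confidence segment may prop the helices apart. Erasing its atoms removes the evidence and preserves the bias. She should look for inserted tails in the original files, shorten both input sequences to the same point just past helix 8, and generate fresh ensembles. If an opening goes away, the tail is implicated. If the shortened forms still differ, she has a possible effect of cleavage to test at the bench.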